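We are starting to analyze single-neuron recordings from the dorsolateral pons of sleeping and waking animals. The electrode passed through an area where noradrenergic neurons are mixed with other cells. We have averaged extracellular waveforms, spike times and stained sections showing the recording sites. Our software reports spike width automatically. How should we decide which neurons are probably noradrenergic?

Use the proportions of each spike. The automatic width will confuse uniformly slow ordinary spikes with noradrenergic-type ones, whose first phase is unremarkable but whose trough is delayed. A notch is too often absent to serve as a requirement.

Apply one filter to everything, preferably 0.3–3 kHz, and make the main peaks positive. Let D2 run from spike onset to the baseline crossing after the peak, and D3 from that same onset to the next trough. The quotient D3/D2 should be close to 1.5 for ordinary spikes, while anything beyond about 1.7 is a candidate.

This dividing value is a working guide for rat A7 with glass electrodes and lacks independent confirmation. Before viewing sleep-wake activity, inspect your distribution and move the value to its gap, leaving the cells unsplit if there is none.

Accept candidates as putative noradrenergic only when they were recorded among tyrosine hydroxylase-positive neurons, because other cells can share the shape. Finally, confirm that the assignments hold across states and rates, and that your conclusions survive swapping the borderline cases.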